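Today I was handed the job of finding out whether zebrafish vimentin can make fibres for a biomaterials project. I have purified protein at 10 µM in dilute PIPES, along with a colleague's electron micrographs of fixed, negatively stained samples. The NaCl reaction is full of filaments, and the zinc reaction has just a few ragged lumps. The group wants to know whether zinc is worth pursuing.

I cannot reject zinc yet. With hamster vimentin it makes thick bundles that barely appear on grids. I don't know whether the fish protein does so too, so I need to look without transferring or washing anything.

I will mix 5 µL each of protein and 5 mM ZnCl₂ directly on a slide, cover it, keep it moist for 15 minutes, and scan widely by differential interference contrast. Slides omitting each ingredient will be my controls. If fibres appear, I will confirm their protein content with FITC-labelled vimentin. The NaCl work can stay on grids.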